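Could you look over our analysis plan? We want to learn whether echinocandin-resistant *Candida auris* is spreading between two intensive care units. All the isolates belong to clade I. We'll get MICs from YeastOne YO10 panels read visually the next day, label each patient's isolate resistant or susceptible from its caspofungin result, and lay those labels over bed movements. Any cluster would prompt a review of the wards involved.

A map drawn straight from the colors could show a resistant outbreak where a susceptible clone is spreading. Around a third of clade I *FKS1* wild types leave the whole caspofungin row pink and appear resistant, and the share is higher in some clonal groups. Real mutants can look just as pink.

Assign labels this way, with ward identities hidden:

1. If caspofungin never changes color, take the lowest concentration with about 50% less growth than the drug-free well. Mark this subjective reading as off-label.
2. Read everyone's anidulafungin and micafungin by color. Either MIC above 0.25 mg/L flags a possible mutant, which caspofungin alone may miss.
3. Label pink rows as probable artifacts if the growth MIC is at most 0.5 mg/L and there is no flag. Retain resistance where growth is undiminished and the other MICs are high.

How well this transfers between laboratories is unsettled, so test your readers on sequenced isolates. Sequence *FKS1* for discordant results and previously treated patients, then map the revised labels.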